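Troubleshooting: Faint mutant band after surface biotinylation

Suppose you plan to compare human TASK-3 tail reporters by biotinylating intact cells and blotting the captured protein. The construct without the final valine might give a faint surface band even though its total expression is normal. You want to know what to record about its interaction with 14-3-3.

The usual response is to record a binding knockout, which mistakes failed trafficking for absent affinity. This deletion impairs phosphorylation, but its phosphopeptide binds most isoforms at low micromolar concentrations, only severalfold to roughly twentyfold more weakly than the parent's.

Titrate labelled parent and deletion phosphopeptides side by side by fluorescence polarization. Use several isoforms, because sigma alone shows no measurable mutant binding. Assess cellular phosphorylation separately on a Phostag gel, with and without phosphatase. Record affinity and phosphorylation as two results, and use serine-to-alanine when you need a nonbinder.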